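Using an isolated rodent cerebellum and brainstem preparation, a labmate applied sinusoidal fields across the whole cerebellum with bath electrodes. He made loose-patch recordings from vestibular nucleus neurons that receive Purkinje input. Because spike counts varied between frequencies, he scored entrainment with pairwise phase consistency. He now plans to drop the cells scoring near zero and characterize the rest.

Those cells could include tightly entrained ones. Differently oriented Purkinje cells can respond on opposite half-cycles, giving a shared target two firing phases that cancel in pairwise phase consistency. Whether that happens in this preparation needs checking in the phase histograms. At every frequency, he should average both cos(θj − θk) and cos(2(θj − θk)) over all pairs of distinct spikes, where θ is spike phase. The second treats opposite phases as matching. He should keep cells whose larger score beats that same maximum's chance level, estimated from false periods unrelated to the stimulus or its harmonics.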